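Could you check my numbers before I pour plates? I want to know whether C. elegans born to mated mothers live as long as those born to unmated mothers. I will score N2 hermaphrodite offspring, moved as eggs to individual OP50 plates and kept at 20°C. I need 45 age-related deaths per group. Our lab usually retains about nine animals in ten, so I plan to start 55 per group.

Your numbers are reasonable. Much larger cohorts are needed when the scored animals are spermless virgins, which can lose over half their number to vulval rupture, or have themselves mated, which can cost about half through internal hatching. Here only the mothers meet males. The animals you score are unmated, self-fertile hermaphrodites, so your usual allowance applies: 45 / 0.90 = 50, and 55 leaves a margin. Go ahead, censoring occasional losses as usual. Loss rates differ among labs, so confirm yours by tallying causes in each group.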